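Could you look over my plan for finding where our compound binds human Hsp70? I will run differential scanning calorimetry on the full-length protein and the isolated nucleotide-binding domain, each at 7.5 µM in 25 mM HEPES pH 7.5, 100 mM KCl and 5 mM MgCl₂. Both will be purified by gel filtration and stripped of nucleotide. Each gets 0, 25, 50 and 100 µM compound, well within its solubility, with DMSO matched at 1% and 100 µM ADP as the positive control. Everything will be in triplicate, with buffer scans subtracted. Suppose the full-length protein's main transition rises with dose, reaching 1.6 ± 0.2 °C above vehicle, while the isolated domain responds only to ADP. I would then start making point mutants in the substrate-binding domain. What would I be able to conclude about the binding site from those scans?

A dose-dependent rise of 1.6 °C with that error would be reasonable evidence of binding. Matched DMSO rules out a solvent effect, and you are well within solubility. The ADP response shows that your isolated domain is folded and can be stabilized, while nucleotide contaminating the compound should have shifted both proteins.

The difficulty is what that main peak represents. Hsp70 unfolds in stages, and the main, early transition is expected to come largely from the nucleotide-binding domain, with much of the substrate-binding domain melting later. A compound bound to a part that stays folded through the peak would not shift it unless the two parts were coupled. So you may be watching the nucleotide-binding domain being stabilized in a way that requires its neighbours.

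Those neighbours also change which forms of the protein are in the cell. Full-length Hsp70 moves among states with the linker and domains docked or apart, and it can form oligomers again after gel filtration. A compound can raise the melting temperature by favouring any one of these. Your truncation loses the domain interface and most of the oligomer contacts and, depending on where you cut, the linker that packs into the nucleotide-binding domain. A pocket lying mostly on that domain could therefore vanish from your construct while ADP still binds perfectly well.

But would a molecule with no particular pocket give the same scans? It might. The intact protein has hydrophobic surfaces for gripping clients that your fragment lacks, and weak contacts scattered over them could favour one of those states enough to add a degree or two at 100 µM. Such contacts would also increase with dose, and neither vehicle nor ADP tells you how large their effect would be.

I would add CHAPS, a mild detergent, at 25, 50 and 100 µM to both proteins in the same buffer and DMSO. Detergents stabilize in some hands and destabilize in others, so check the direction and size with your own constructs. If it mimics your compound, the pattern is no evidence of a pocket. Whatever it does, require an independent titration, such as surface plasmon resonance, to show that your compound saturates at about one molecule per protein.

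Until then, leave the mutants and the choice between linker, interface and domain aside. Conclude only that the stabilization depends on the construct and may be nonspecific.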